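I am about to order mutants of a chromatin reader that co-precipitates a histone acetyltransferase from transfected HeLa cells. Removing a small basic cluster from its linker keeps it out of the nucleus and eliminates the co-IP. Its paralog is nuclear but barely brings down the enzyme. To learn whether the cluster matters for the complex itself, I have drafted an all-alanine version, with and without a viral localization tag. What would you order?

I would order two single substitutions, neither carrying the viral tag. Turning the entire cluster into alanines destroys import just as deletion does. You would then depend on a basic tag that may itself stand in for the cluster in the complex, wherever you attach it. This possibility is unproven, but it means a recovered band cannot establish an import-only role.

Find the cluster's classical monopartite core. Of its four residues, the third matters least to importin. Replace that residue with alanine in one construct and, as a gentler change, with the corresponding residue from the paralog's import signal in the other. Check that both are nuclear, and precipitate them alongside the intact and deleted readers. Losing the enzyme while staying nuclear points to a function beyond transport. Keeping it shows merely that those replacements are tolerated.

Also convert each candidate import signal in the paralog into your cluster, verifying unchanged localization. Increased co-IP would strengthen the case. No increase says little, since an adjacent folded domain could block access.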